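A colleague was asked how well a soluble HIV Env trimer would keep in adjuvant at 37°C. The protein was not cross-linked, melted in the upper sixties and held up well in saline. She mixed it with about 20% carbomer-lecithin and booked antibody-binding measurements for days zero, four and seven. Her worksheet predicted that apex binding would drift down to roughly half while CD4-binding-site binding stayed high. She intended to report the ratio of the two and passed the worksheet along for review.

The schedule should change first, because both later samples could be blank. Carbomer-lecithin at body temperature can erase detectable binding to unfixed Env within three days, even when the trimer is thermostable. Half remaining after a week is a reasonable expectation for saponin complexes, but it does not carry over to her formulation.

She should pilot the mixture at 0, 2, 6, 12, 24, 48 and 72 hours, reading the later samples at the lowest practical dilution beside adjuvant-only blanks.

The ratio should also go. Apex and CD4-binding-site signals fall together, so their quotient can look steady while both approach background. For each antibody, she should calculate 100 × response at time t / untreated starting response, within the linear range. She should add native gels and report the raw response of an antibody specific for open forms, remembering that this can stay negative as the trimer disappears.

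The evidence covers only a few trimers, so her pilot decides. If it shows rapid loss, she can change adjuvant or cross-link the protein and retest.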